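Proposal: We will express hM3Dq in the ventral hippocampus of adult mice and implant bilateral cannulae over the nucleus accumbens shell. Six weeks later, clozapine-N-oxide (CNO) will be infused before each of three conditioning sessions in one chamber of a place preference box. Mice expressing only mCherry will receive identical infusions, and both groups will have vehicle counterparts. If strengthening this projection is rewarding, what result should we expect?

Review: Many readers will object that CNO can have actions of its own, but the mCherry groups cover that.

My concern is that the tool earned its reputation in one part of the cell and is being used in another. A receptor acts through whatever machinery surrounds it, so moving the site of action can change even the direction of its effect.

Here, hM3Dq is known for exciting cell bodies, while your cannulae deliver the drug to terminals. If release falls there, you could see indifference or avoidance, and conclude that strengthening the projection is unrewarding without ever having strengthened it.

Terminal hM3Dq can suppress transmission. At rat ventromedial prefrontal inputs to the basolateral amygdala, evoked currents in slices can drop by about a third, for unknown reasons. The evidence is thin and other labs' results are mixed, so for your pathway this is only a suspicion. Still, I would not count on a preference until the direction is measured.

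Co-express channelrhodopsin with hM3Dq in a pilot group, prepare channelrhodopsin-only controls, and allow six weeks. In accumbens slices lacking the hippocampal cell bodies, record light-evoked currents of about 100 pA at −70 mV in picrotoxin. Take five stable baseline minutes, apply 10 μM CNO, and compare the final five minutes with baseline using a two-sided test. Run conditioning as an activation experiment only if the currents grow while those in controls hold steady.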